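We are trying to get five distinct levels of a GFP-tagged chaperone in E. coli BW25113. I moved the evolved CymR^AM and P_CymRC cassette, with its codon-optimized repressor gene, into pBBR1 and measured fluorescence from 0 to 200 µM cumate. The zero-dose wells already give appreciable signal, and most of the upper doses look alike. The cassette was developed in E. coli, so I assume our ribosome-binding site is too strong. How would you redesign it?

Start with the repressor. Weakening translation would lower your maximum along with your baseline, without widening the dose response. Even in E. coli, the evolved S110G and A171V changes make pBBR1 circuits leakier and harder to titrate.

First, introduce G110S and V171A together, retaining P_CymRC and all other optimized codons. Then repeat your titration beside the evolved and canonical circuits on pBBR1, judging baseline, maximum and graded range separately. Finally, blot the solvent-only samples. The reverted version should be tightest, but the margin is uncertain, so check before selecting five doses.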